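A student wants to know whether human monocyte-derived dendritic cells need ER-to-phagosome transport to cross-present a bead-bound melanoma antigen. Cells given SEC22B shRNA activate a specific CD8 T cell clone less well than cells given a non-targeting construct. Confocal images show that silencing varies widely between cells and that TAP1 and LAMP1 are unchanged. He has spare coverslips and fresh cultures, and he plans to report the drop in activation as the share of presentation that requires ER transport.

Reporting that share now could credit ER transport with a defect that partly arises elsewhere.

**1. What could his images have missed?**

Sec22b shRNA can remove most storage endosomes, identified by insulin-regulated aminopeptidase (IRAP) and syntaxin 6, while sparing ER and lysosome markers. IRAP trims peptides, and its endosomes restrain phagosome maturation. Cells lacking it destroy antigen sooner and cross-present poorly, although ER proteins still arrive.

**2. How should he look for this?**

Above all, he should measure IRAP and syntaxin 6 against residual SEC22B in individual cells. He co-stains SEC22B with each, and with GM130, TAP1 and, if possible, EEA1. He takes unsaturated stacks of ten or more planes under matched settings and plots mean intensities per cell, letting variable silencing supply a dose series. Depletion appears as IRAP and syntaxin 6 declining steeply with SEC22B. EEA1 should change little, TAP1 should stay level, and GM130 may climb.

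Since some syntaxin 6 resides in the trans-Golgi network, he also calculates integrated density divided by area inside and outside the Golgi on sum projections. An altered outside-to-inside ratio indicates a changed distribution, whereas a proportional drop in both regions indicates overall loss.

**3. What follows from the result?**

Normal levels of both markers make this explanation unlikely. Otherwise, he pulses cells with ovalbumin beads for 20 minutes, chases for zero or 40 minutes, and analyzes isolated phagosomes by flow cytometry. Early LAMP1 and Rab7 with faster ovalbumin loss resemble IRAP deficiency. Phagosomal calnexin or TAP measures ER delivery separately. The best comparator is an IRAP knockout, since an inhibitor lowers presentation without detectably altering maturation.

Finally, he confirms with shRNA-resistant SEC22B or a SEC22B knockout, checking endosomes and presentation. The depletion is known only from one possibly off-target hairpin in mouse cells, and it has not been proved to cause the presentation defect.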